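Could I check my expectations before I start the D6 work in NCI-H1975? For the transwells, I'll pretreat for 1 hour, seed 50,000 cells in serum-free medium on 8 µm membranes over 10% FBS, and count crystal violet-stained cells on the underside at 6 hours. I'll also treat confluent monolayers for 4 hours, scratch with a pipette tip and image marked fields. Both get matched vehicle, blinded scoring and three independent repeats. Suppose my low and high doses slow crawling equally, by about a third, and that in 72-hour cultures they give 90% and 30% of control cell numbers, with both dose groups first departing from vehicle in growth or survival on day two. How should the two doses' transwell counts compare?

The count on the underside depends on how many competent cells you seed and what fraction cross in 6 hours, so the main question is whether the high dose shrinks that pool in time to matter.

Its 30% cell number at 72 hours might suggest that it would. However, your transwell ends about 7 hours after first exposure, and neither dose departs from vehicle in growth or survival until day two. To separate the counts appreciably, the high dose would have to remove or disable a sizeable share of cells many hours before that. Little division occurs in 6 hours anyway, and any early sickness that impaired movement should already be reflected in the crawling speeds, which you are supposing are equal. The 90% and 30% figures therefore should not be used to scale or correct the counts.

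The assays also ask slightly different things of the cells. In the transwell they must reattach in serum-free medium, where more drug may be unbound, then follow a gradient and squeeze through pores. The high dose could selectively impair one of those steps, but that would require an additional, rapid, dose-dependent effect, and nothing you describe points to one. If the counts do separate, attachment and viability under those same serum-free conditions would be the first things to check.

I would expect the two doses to give about the same transwell count, both below vehicle. Roughly two thirds of vehicle is a reasonable working estimate, assuming D6 stays present during migration, although crossing by a fixed time need not scale exactly with speed. The similarity between doses is the firmer prediction. You should not expect a threefold gap, and a shared reduction at 6 hours can reasonably be read as reduced migration, since the growth and survival effects come later.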